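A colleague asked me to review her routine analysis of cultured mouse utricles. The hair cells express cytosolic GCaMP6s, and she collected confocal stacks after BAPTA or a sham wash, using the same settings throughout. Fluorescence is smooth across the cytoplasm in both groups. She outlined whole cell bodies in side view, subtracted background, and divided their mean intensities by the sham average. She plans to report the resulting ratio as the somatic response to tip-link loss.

Her whole-body outlines are appropriate, and she can proceed.

The choice of region becomes a problem when hair cells are loaded with an AM ester such as Fluo-4 AM. Dye then appears to accumulate in organelles beneath the cuticular plate, producing spots that remain bright after transduction ends. They dilute the measured decrease, which is why such experiments use the lower half of the soma.

Here the cells make their own indicator as a cytosolic protein. No ester has been supplied to enter organelles, and the cytoplasm is evenly fluorescent. Cutting away the upper half would discard useful signal, so the ordinary workflow applies.

1. Confirm that the cell bodies fall within the detector's range and that acquisition settings match between groups.
2. Keep the side views and outline each complete soma, treating the nucleus consistently. Leave the bundle out and score it separately if needed.
3. Remove cells that are extruding or have splayed bundles. Make this decision from morphology, since a healthy treated cell may be faint.
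4. Subtract background and record mean intensity, which suits outlines of differing size.
5. Divide each value by the mean of the matched sham preparation.
6. Summarize the cells within each utricle, then compare groups using independent animals as the replicates. Expression varies between cells, so show the spread as well as the average.

She should describe the outcome as relative GCaMP6s fluorescence and state the calcium concentration of the bath. The ratio is uncalibrated, and its size depends on the indicator and preparation, so it need not match values obtained with dyes in other species. If the change is small, she should report it with its uncertainty. Nothing in these images calls for redrawing her regions or correcting for a trapped fraction.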